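Have you ever wondered how a healthy cell can look unresponsive? Calcium dye injected under a living mouse kidney's outer capsule labels some tubules but barely marks the collecting ducts, probably because it cannot get there. Their recordings stay flat, and delivery by fine pipette is needed. A silent cell may simply have received nothing, which brings me to your proposal.

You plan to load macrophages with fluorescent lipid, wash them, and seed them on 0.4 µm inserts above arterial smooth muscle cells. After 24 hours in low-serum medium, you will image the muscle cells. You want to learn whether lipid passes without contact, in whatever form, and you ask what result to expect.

Your readout depends on a delivery through something only partly permeable. Whatever is stopped on the way goes uncounted, and the destination looks inert. Your membrane corresponds to the tissue around the ducts, and your lipid to the dye. Expect small carriers to cross, but large vesicles or shed droplets may stay upstairs, leaving you to conclude wrongly that the cells must touch.

With neutrophil donors, these inserts can miss transfer that conditioned medium reveals, possibly for that reason. For macrophages it is only my suspicion, but unlike the kidney researcher, you can leave your obstacle out. Alongside the inserts, let labelled, washed macrophages condition dye-free medium for 24 hours. Spin it at 300 × g for five minutes, keep any floating lipid, and check that no cells remain. Apply it fresh and unfiltered, and image at 6 and 24 hours. If only this route gives signal, contact is unnecessary, and you should start looking for a large carrier.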